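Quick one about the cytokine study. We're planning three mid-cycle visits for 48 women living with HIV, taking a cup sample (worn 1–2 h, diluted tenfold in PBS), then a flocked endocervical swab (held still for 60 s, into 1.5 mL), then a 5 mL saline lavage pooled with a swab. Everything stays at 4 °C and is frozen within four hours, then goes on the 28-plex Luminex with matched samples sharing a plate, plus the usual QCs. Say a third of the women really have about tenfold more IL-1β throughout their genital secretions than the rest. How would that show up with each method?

Each method reports the concentration in the secretions divided by its own dilution. For the cup, that is a known tenfold. A swab picking up roughly 50–150 µL into 1.5 mL gives around ten- to thirtyfold. The lavage collects perhaps a few tenths of a millilitre in 5 mL, so it is roughly ten- to fiftyfold, and the least well defined. Those factors move the absolute readings, but they apply to high and low women alike and cancel in the ratio between groups.

I did wonder about the fixed order, since the cup removes material before the swab and lavage get their turn. That could lower the later readings, but to erase your contrast it would have to take proportionally far more IL-1β from the high women. Everyone goes through the same sequence, and the excess is present throughout their secretions, so whatever remains still carries it.

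Variable recovery will add scatter, perhaps two- or threefold between samples. That is well short of tenfold, and you have about 16 women against 32, each sampled three times. IL-1β is also usually easy to measure in genital fluid at these dilutions, and your cold handling and shared plates keep the methods comparable.

So all three methods should show it, with largely the same 16 women reading **about tenfold higher, or one log10 unit**, than the rest. The cup will probably give the highest raw concentrations and the lavage the lowest, with somewhat more dilution scatter in the swab and lavage. A few individuals may overlap through ordinary biological variation, but plotting each woman's mean log concentration by method should give a similar gap between the groups in all three, sitting on different baselines.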